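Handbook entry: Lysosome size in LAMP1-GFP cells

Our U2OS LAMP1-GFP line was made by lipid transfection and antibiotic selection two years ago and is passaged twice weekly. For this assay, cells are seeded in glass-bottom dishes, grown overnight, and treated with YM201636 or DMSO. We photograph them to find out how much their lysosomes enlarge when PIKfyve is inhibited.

1. Confirm the culture's history. YM201636 can precipitate with leftover transfection reagent, so recently transfected cells need at least three washes in complete medium before dosing. This line last met reagent two years ago, so skip those washes.
2. Dilute the drug in warm complete medium, and prepare matching DMSO medium to control for the solvent.
3. Aspirate once and add the treatment. An ordinary exchange is enough because there is no reagent to clear.
4. Incubate and photograph both groups on the same schedule, since swelling depends on exposure time.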